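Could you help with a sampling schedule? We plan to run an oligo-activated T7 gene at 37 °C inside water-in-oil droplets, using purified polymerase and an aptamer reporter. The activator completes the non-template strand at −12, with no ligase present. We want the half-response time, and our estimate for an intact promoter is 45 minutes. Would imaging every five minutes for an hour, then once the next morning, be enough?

Before booking, look at where that estimate comes from. It describes an unbroken binding site, and yours will have a break in one strand. How much such a break hinders an enzyme can depend on the strand, so the timing may not transfer.

I suspect your response will come late. Imaging could stop before the midpoint, and a saturated morning picture would tell you nothing about the rate.

In bulk reactions at 30 °C, a non-template nick at −12 roughly doubles T7 response times, whereas a template nick performs close to intact DNA. The cause may be weaker binding, and the size of the effect needs remeasuring in droplets at 37 °C.

Provisionally allow 90 minutes for the midpoint, and run a pilot with five-minute imaging for four hours, or until the signal levels off. Include both nick placements, an intact promoter and activator-free droplets, with the same transcript and enzyme batch. Set the schedule from those curves. If you need a short session, adopt the continuous non-template design, provided the pilot confirms that it is faster.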